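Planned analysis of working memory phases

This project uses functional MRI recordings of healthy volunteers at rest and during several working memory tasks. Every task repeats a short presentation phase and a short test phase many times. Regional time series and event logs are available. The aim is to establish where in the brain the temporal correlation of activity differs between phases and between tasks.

Equal-length excerpts beginning at phase onsets will be spliced sequentially. Resting data will be cut to the same excerpt length, shuffled and matched in total duration. Second-order detrended fluctuation analysis will supply exponents over a common range of small scales with straight log-log plots.

Because splicing ordinarily elevates task exponents to near those of segmented rest, an excess over the intact run will not count as a cognitive effect. Phases, tasks and rest will be compared only in spliced form, and within individual regions, as brain-wide averaging can mask their differences.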